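How long should you wait before believing a negative result? In rat brain slices, the ability to weaken synapses emerges over hours after cutting, and more slowly in aged tissue. An apparent age deficit at four hours largely disappears by six.

Likewise, Toxoplasma parasites with faulty mitochondrial DNA repair can survive a drug, yet need about twelve days to clear visible patches in host cells. The customary one-week count misses them. Both tests expect stragglers to keep the usual pace.

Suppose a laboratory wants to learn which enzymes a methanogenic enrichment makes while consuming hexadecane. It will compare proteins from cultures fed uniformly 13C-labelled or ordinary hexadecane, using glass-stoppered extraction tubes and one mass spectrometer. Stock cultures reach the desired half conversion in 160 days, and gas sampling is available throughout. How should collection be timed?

Again, one group's pace could become another's deadline. The stock cultures correspond to the younger slices or ordinary parasites. If labelled cultures trail them, day 160 will yield little labelled protein, and important enzymes may be overlooked.

Limited evidence says that they can trail by many weeks, although carbon isotopes usually change reaction rates by only a few percent. Nobody knows why.

The laboratory should budget 320 days, follow methane against substrate-free controls, and collect each treatment at half its theoretical yield. Should sampling become impossible, labelled bottles need later, wider spacing, roughly 1.05, 1.4 and 1.7 times the usual duration, against 0.9, 1 and 1.15 for controls. Samples should then be paired by measured conversion.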